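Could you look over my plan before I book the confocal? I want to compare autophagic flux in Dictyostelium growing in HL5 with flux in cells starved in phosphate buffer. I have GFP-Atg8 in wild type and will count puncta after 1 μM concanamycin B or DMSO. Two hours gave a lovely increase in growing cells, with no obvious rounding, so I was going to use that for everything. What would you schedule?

I would spend the first sessions on a pilot that includes a matched atg1 knockout expressing your reporter. Concanamycin may add puncta that have nothing to do with autophagy, and normal-looking wild-type cells cannot warn you of that.

Give both strains drug or DMSO for 30, 60, 90 and 120 minutes, on three separate days. Include HL5 and buffer, because a time that works during growth is not established for starvation. Watch the knockout's survival in buffer, and check neutralization in parallel cells loaded overnight with FITC-dextran and TRITC-dextran.

Plot treated minus control mean counts for each strain. Wait at least until lysosomes are affected and wild type consistently gains puncta. Above all, finish before the knockout's counts start responding to the drug, even if that means a partial block. Finish sooner if cells deteriorate or counts saturate.

The gap may be narrow. Book one duration that fits it in both media, and verify there that the knockout's confidence interval excludes a change that could sway your comparison. If none fits, adjust the dose or switch inhibitors. Finally, confirm your finding with an EDTA-free protease inhibitor cocktail given its own two-strain pilot.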